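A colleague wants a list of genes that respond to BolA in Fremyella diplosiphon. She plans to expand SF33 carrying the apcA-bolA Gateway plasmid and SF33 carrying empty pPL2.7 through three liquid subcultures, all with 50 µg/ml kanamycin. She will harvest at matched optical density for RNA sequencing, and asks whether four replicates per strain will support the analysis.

The medium needs attention before the replicate count. Her control tolerates 50 µg/ml, but the overexpressor lyses at that concentration, so any RNA she salvages could reflect dying cells. Dropping to 3.5 µg/ml keeps that strain growing and overexpressing. Because damage can surface late, she should check spun samples for blue or pink supernatant at all three transfers, and verify elevated BolA on an immunoblot against the control. I recommend growing both sets of sequencing cultures at 3.5 µg/ml, which also matches their antibiotic exposure, and submitting those that pass both checks.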